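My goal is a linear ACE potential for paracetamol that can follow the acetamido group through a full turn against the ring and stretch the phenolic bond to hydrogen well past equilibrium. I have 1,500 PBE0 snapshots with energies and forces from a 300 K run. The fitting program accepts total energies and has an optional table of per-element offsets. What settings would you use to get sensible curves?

Fill that table with isolated-atom energies and keep them fixed. Run doublet H, triplet C, quartet N and triplet O with the same PBE0 settings as your snapshots. Pass in raw totals, since the program does the subtraction, and confirm that each total minus its summed atomic energies comes to several negative eV per atom. Disable centering and any intercept, then fit energies and forces together.

Those offsets are what ACE predicts once the atoms are far apart. Taking them from the training average makes atomization cost nothing. You would probably see marginally better test errors, but the curve can plunge where it should climb, even during a simple rotation.

Use an inner cutoff for the many-body functions and a low-degree pair basis for repulsion. Tune the smoothness penalty on validation data and a few extended DFT scans, giving up some force accuracy if that removes false minima.

This advice rests on few molecules, so confirm it with scans you did not tune on. Expect only a qualitative dissociation curve unless you also train on the fragments.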